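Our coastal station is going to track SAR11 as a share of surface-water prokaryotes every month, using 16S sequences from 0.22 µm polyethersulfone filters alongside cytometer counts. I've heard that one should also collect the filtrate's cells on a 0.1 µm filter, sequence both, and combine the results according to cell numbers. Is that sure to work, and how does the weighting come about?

It is a workable way to see what you miss, though some cells may escape even a 0.1 µm filter.

Roughly a tenth of coastal heterotrophic prokaryotes pass your first filter, and they are disproportionately small cells, including SAR11 (Pelagibacterales). That filter alone therefore understates SAR11's share.

Let N be the total prokaryote abundance and f the fraction passing. The first filter holds N(1 − f) cells, of which a share a is SAR11. The filtrate holds Nf cells, with a SAR11 share b. Add the two SAR11 contributions and divide by N:

combined share = (1 − f)a + fb.

The first filter's result thus falls short by f(b − a). A simple average would overshoot, because it treats the filtrate as half the community.

Measure f with your own membrane and volume, since passage depends on the material. Each month, count stained whole water, fresh filtrate and a cell-free blank at shared settings that register small, dim cells. Divide filtrate by whole water after blank correction, or use 0.12 when counts are unavailable. Estimate a and b from the two libraries, and plot the combined share through the seasons.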